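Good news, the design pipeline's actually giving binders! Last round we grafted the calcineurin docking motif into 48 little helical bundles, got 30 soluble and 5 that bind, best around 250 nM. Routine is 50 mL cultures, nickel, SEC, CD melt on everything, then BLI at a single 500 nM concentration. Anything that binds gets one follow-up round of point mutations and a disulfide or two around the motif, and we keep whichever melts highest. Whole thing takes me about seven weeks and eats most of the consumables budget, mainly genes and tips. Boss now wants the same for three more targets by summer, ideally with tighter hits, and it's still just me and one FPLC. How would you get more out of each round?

I'd screen for binding first and pick follow-ups by affinity and off-rate, since the highest Tm needn't mean the tightest binder.

- Filter designs by predicted complex confidence and solubility, then order about 24 per target as gene fragments.
- Grow 2 to 4 mL deep-well cultures and nickel-purify in plates. Save SEC and CD for the best three to five.
- Screen at about 2 µM, regenerate tips where the target tolerates it, and titrate hits, including a target-free reference.
- Redesign residues beside the motif to add target contacts, then combine winners.
- In that same round, try three disulfides at different sites, including one joining the far ends of the motif-bearing helices. That can sometimes tighten binding by repositioning the motif, even in a stable bundle. Titrate each beside its parent and exclude dimers.

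Rerun last round's 48 in plates first to check that you recover your five hits. If you need low nanomolar binders and can borrow a sorter, pooled oligos with yeast display are worth the setup across three targets.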